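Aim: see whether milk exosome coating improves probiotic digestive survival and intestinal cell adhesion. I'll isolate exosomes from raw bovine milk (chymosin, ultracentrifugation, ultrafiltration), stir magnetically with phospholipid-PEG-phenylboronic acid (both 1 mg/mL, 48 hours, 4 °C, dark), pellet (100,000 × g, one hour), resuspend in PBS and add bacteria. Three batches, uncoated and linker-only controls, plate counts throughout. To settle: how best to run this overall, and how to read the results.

Modified exosomes experience two days with an amphiphile, which could in principle dissolve membranes or strip proteins. Assuming a 2 kDa PEG, the linker is roughly 0.3 mM, a substantial dose relative to vesicle lipid. However, two-chain PEG lipids are poor solubilisers, especially of cold membranes rich in cholesterol and sphingomyelin. They generally enter the outer leaflet or remain as micelles. Changing the interpretation would require most pelleted material to be debris, which is unlikely. Particle sizing, electron microscopy and CD9 or TSG101 recovery against mock-stirred exosomes would document integrity.

The linker-only comparison needs matching by dose. Free micelles largely remain in the supernatant, so pelleted linker alone is nearly a blank, whereas 1 mg/mL overstates what coated bacteria receive. Approximately the retained concentration is appropriate.

Plate counts cancel differences in starting viability only when each arm has its own baseline. Clumping that changes during the assay would not cancel, but an effect of severalfold should be visible by microscopy and as reduced counts immediately after coating.

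The plan is sound to run. Stir gently, dose by recovered exosome protein, wash all bacterial arms identically, and confirm coating with labelled vesicles. Express survival as post-digestion over post-coating counts, and adhesion as cell-associated over added counts. Gains over both controls across the three batches support a benefit from the modified exosome coating, while equal gains with linker alone point to the linker. An unmodified exosome arm would additionally show whether anchoring is needed.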